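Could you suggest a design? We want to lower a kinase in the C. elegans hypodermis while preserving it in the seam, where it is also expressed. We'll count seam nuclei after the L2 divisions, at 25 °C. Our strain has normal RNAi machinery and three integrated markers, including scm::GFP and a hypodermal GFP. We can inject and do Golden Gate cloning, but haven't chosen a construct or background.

You need an effect to stop at the border between two touching tissues, in an animal able to carry it further. It's easy to treat that ability as a certainty. Yet having a transport pathway doesn't mean that every source delivers enough to affect the cells beside it.

If you took silencing to pass inevitably from hypodermis to seam, you could overestimate the seam's loss, and spend weeks moving three markers into a transport mutant that you don't need.

An intron-spaced hairpin can strongly silence hypodermal GFP and leave seam GFP visibly intact in an ordinary background. The reason is unknown, but it justifies starting in your present strain. Use dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis. The native promoter has weak activity in dividing seam cells.

Amplify a few hundred base pairs of exon free of BpiI and Esp3I sites. Assemble promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR, in that order.

Support for sparing is thin, and other groups do find spread from other tissues, so build a GFP hairpin alongside. Identify carriers with a red co-marker, fix exposures on their non-carrier siblings, and proceed with the kinase if the hypodermis dims while the seam holds.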